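Water sampled by plankton recorders behind merchant ships can grow colder over decades in which the region warms. The probable explanation is that routes creep across temperature gradients larger than the warming itself. A record can thus acquire a trend from changes in where the observer looks.

**Worked case**

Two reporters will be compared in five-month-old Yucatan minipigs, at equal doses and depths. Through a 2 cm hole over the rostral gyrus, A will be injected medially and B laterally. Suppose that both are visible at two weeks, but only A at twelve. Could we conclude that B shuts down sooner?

The comparison assumes constant coverage, without which a subject can leave the record while remaining unchanged. The hole corresponds to the shipping route, and the cortex to the ocean. Because each reporter occupies its own side, a shift could condemn B unfairly.

The conclusion would therefore be unsupported. Qualitative observations in these pigs show that skull remodeling buries lateral cortex within 1–3.5 months and spares the medial view. Unlike past seawater, the missing sample can still be inspected. Follow B's mapped vessels to the rim, extend the hole laterally, and check for fluorescence. Better still, inject both reporters in the medial half from the start, clear of the sagittal sinus, alternating their front-to-back order between animals.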